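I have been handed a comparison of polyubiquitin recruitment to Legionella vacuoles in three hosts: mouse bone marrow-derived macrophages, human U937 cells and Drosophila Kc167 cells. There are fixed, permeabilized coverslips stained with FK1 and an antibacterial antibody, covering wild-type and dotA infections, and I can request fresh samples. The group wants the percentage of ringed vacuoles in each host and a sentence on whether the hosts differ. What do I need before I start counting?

I need to know that I could see a ring in each host. FK1 also binds cytosolic polyubiquitin, so a bright cell could give me a falsely low count on every repeat.

I will begin with the intact cells. Mouse macrophages and U937 usually work that way, with roughly 55–80% of wild-type vacuoles positive. Labs disagree about masking in U937, and it is unconfirmed in Kc167, so my own controls must decide. If wild type clearly separates from dotA in each host, I simply count.

I will also inspect the cytosol at identical, unsaturated settings, using contrast = (rim mean − adjacent cytosol mean) / cytosol standard deviation. Would the extra brightness of a macrophage rim show against the other hosts' cytosol?

Only if background hides the wild-type signal do I need the following steps.

1. I break fresh cells gently in cold, isotonic, detergent-free buffer with protease inhibitors and N-ethylmaleimide, watching breakage under the microscope.
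2. I pellet nuclei and unbroken cells at low speed, spin the postnuclear supernatant onto coated coverslips, then fix and stain. Every host gets the same treatment.
3. I find vacuoles without looking at ubiquitin, requiring a membrane marker to exclude bare bacteria. I score at least 100 per replicate against a threshold set from dotA.
4. I confirm that the dim-cytosol host scores about as it did intact and that dotA stays negative, since the buffer and checks are general practice and have not been validated.

A gap that closes points to masking, though that gives me neither a correction factor nor proof of equal recruitment. A gap that remains sends me to membrane damage, timing, ubiquitination or selective loss of fragile vacuoles. While any host's positive control is obscured, my sentence will read, "Recruitment could not be reliably assessed in intact cells."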